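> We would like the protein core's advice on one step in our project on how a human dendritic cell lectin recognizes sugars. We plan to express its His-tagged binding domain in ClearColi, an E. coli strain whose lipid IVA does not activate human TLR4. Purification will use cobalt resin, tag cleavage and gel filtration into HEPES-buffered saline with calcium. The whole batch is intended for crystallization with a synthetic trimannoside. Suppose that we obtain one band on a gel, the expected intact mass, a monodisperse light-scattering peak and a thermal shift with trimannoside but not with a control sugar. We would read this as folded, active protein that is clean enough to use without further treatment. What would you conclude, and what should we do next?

What could travel with this domain from the lysate to the drop? The first candidate is lipid IVA. ClearColi still makes it, and some could survive both columns without appearing on a protein gel or in the deconvoluted mass. That might matter in certain cell assays, but your whole batch goes into crystallization, where there is nothing to stimulate.

Could it occupy the sugar site instead? Lipid IVA lacks the core and O-antigen sugars through which mannose-binding lectins usually engage lipopolysaccharide, and the trimannoside shift indicates that sites are available. Enough lipid to gather the protein into mixed aggregates should also have disturbed the light-scattering peak. Traces remain possible, but a detergent extraction would cost protein and could leave something more troublesome behind.

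On the cobalt column, the protein might pick up leached metal. The tag is then cleaved, and gel filtration separates the domain from free metal, imidazole and the small tag peptide while supplying calcium. I am assuming a C-type lectin, a family I know to need calcium for sugar binding. Widespread occupation of that site by the wrong metal would fit poorly with a selective response to trimannoside. Incomplete cleavage or proteolytic nibbling would have shown in the band or the mass.

Then there is the fold, since these domains have disulfides that E. coli can fail to form properly. Mass alone wouldn't establish correct pairing. However, a monodisperse protein with a melting transition that moves with its ligand, and stays put with a control sugar, is hard to explain as mostly scrambled. That control also argues against general stabilization by sugar. The shift doesn't prove that every molecule binds, but crystallization doesn't require that proof. Nor does missing human glycosylation undermine a domain that already recognizes the intended ligand.

What reaches the drop, then, is very probably folded, binding-competent protein, in a suitable buffer and clean enough for this purpose. I agree with your reading, although good protein never guarantees crystals. Concentrate it in the calcium-containing buffer, add the trimannoside and set up your screens without further treatment.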